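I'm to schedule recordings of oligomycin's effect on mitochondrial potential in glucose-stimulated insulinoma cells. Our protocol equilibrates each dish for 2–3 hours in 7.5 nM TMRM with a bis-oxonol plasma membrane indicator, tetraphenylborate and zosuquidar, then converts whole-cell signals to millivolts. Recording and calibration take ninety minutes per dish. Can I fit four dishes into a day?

Most people would worry that glucose also changes plasma membrane potential, but the bis-oxonol lets the model account for that. My own question is whether drugging the organelle that emits my signal calls for extra validation runs, since a treatment can change a reporter's output independently of its subject. With quench-mode rhodamine 123, oligomycin dims supposedly constant mitochondrial fluorescence and fakes hyperpolarization. That method needs a mitochondria-free nuclear readout and a separate mitochondrial trace.

The error depends on trusting quenching to clamp mitochondrial brightness, though. At 7.5 nM, TMRM is nonquenching, and such measurements aren't affected by this artifact.

So I'll keep the whole-cell analysis and book six microscope hours for four dishes. I'll start the first equilibration two hours before the booking, stagger the others by ninety minutes, and keep both dyes and both additives present throughout each recording.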